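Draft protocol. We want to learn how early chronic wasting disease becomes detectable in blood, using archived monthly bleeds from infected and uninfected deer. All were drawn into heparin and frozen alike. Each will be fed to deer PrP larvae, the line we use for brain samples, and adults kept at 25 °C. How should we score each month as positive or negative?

Comments. Heparin might affect flies, but it is equally present in the uninfected bleeds.

What matters more is that this system is moving to a new specimen. A signal dependable for one material may vanish with another, and an onset date is only as good as the signal chosen. Borrowing fly-head RT-QuIC from the brain work could make every month look negative.

Infected blood makes these flies lose climbing ability and die sooner without detectable seeding, perhaps through low dose or different propagation. Score the phenotype, expecting weak effects early, although detection is possible by three months.

1. Give each bleed, as 250 microlitres at 1:100, to PrP and non-PrP larvae sharing a driver. Include buffer and confirmed infected blood.
2. Fit climbing against age for each of three vials of 15 mated females, and log deaths three times weekly.
3. Call a month presumptively positive when decline is significantly steeper than with that month's uninfected blood, in PrP flies alone, whatever RT-QuIC shows.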